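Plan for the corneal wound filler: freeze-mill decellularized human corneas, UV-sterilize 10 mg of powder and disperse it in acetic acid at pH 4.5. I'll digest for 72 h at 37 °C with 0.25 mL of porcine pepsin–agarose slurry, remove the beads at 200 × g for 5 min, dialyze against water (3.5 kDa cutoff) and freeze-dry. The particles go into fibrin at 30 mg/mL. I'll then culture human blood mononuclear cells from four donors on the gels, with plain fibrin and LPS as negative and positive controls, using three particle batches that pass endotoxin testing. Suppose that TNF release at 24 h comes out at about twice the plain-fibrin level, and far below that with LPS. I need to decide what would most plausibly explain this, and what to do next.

Immobilized pepsin is normally used on soluble proteins, such as antibodies, which reach enzyme inside the beads and stay in the supernatant when the beads are spun down. Milled cornea is insoluble, densely packed collagen, and pepsin is only weakly active at pH 4.5. Digestion will therefore probably be partial, and coarse matrix may pellet with the beads. This could reduce yield and select finer material, but the product would still be corneal fragments that monocytes can bind or ingest.

Pepsin carryover deserves consideration because a 3.5 kDa membrane retains the roughly 35 kDa enzyme. However, it is covalently attached, and intact beads sediment readily. As a rough estimate, one percent leakage from a few hundred micrograms would leave a few micrograms against milligrams of matrix. Pepsin is irreversibly inactivated at culture pH, and being porcine does not make it a strong innate stimulus. An antigen-specific response within 24 hours would need prior sensitization, which is unlikely across four donors. Gross carryover would be needed to make this a leading explanation.

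Endotoxin is the other candidate, since UV does not destroy it and monocytes respond to traces. Three passing batches make it less likely, provided that spike recovery was valid and the limit suits the 30 mg/mL loading.

The most plausible explanation is a mild innate monocyte response to the matrix particles and collagen fragments themselves. Doubling a low baseline while remaining far below LPS indicates weak activation and does not by itself justify changing the process. The next step is a particle dose series with viability, IL-1β, IL-6 and IL-10 measured at 24 and 72 hours, including a matrix-free bead digest taken through the same steps. A response that follows particle dose, with that blank at baseline, would support this reading. If it stays small or subsides, the filler can move on to corneal cell and wound models.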